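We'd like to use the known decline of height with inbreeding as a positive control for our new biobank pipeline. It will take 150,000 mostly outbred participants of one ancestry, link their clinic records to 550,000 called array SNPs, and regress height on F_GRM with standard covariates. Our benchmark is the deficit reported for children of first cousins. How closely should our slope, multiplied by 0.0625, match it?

Your benchmark rests on a large, real contrast, while your test rests on slight differences in a surrogate. When a surrogate wanders independently of the cause, the outcome doesn't follow, so the effect per unit is watered down.

F_GRM, or F_UNI, wanders with chance homozygosity at common SNPs, whereas the depression appears to come chiefly from rare recessives. You may therefore get the right sign but too small a deficit, and go hunting for a record-linkage bug that doesn't exist.

Base the control on F_ROH, which tracks rare-variant homozygosity through long segments identical by descent. Filter out SNPs below 5% frequency and SNPs or people above 3% missingness, and neither prune nor impute. Call autosomal runs over 1.5 Mb, divide their summed kilobases by 3,000,000, and compare 0.0625 times that slope with your benchmark, allowing for uncertainty in both.

Groups have had mixed results with this, so verify it before setting a pass mark. Calculate var(F_ROH)/var(F_GRM). If it is 0.4, say, a working pipeline should give an F_GRM slope around 40% of the F_ROH one.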